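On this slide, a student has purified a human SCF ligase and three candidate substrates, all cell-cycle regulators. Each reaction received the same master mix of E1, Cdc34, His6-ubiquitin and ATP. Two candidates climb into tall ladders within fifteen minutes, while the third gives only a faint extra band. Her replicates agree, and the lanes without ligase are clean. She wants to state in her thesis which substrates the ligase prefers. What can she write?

She cannot write a ranking yet. Look at her ubiquitin. A His6 tag can strongly suppress modification of one substrate while sparing another substrate of the same ligase. Her two good ladders therefore cannot vouch for the third reaction, and replicates would simply repeat any bias.

She should take the faint candidate and a strong one, and run each with tagged and untagged ubiquitin at equal concentrations, changing nothing else. If only the faint one improves, her comparison was biased. If both improve similarly, she should suspect a general fault in the tag or stock. If neither does, she turns to the E2, folding, ligase binding and priming modifications.

The ranking itself should come from time courses with untagged ubiquitin. Blot for each substrate, measure its unsaturated, unmodified band U, and calculate conversion as 1 − U(t)/U(0). Compare initial ligase-dependent rates, since ladder brightness depends on the antibody.

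The evidence for this tag effect is thin, and we don't know how common it is. Those four reactions will tell her whether it affects her weak candidate.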